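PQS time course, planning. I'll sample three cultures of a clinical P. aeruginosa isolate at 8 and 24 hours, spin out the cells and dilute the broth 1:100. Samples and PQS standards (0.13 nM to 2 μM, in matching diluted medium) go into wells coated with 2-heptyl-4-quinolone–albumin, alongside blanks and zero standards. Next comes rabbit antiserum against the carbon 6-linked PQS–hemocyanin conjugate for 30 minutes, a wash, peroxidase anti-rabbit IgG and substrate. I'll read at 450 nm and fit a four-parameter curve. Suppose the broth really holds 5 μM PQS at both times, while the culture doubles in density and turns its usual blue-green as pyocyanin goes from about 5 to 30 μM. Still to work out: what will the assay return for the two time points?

Both time points should return about 5 μM PQS. Each dilutes to 50 nM, within the standards, and will compete equally for antibody, giving similar absorbances below the zero standard.

Could the rising pyocyanin be counted too? After dilution it goes from 50 to 300 nM, but it is a phenazine lacking the quinolone core and heptyl chain these antibodies recognize. A 20% apparent rise would need about 4% cross-reactivity, which is implausible for so different a structure. Its colour washes away before the read.

The time course should be flat, with PQS per unit of cell density halving by 24 hours.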